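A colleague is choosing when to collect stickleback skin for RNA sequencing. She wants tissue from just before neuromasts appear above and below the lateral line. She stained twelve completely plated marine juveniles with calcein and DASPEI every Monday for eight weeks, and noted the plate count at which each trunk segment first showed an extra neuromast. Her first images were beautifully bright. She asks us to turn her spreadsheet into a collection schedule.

The schedule should wait, because every neuromast score after the first Monday comes from a previously stained fish. DASPEI is reported to label stickleback neuromasts unreliably when used again on the same animal. An overlooked neuromast gets a late date, so she could collect skin after the event she hopes to precede. Bright first images say nothing about later exposures. Her plate records remain useful, since weekly calcein works for about two months.

I would rebuild the timeline with two cohorts.

1. House about eight fish individually from a week after hatching. Each week, give them 0.2% calcein for 10 minutes, wash twice and image under light anaesthesia. Keep them out of DASPEI.
2. Take about four new siblings weekly, covering 6–7 mm hatchlings through to fully plated fish. Let the first cohort's progress set the pace.
3. Stain each sibling with calcein and, one or two days later, with 0.025% DASPEI for 15 minutes. Rinse, image and retire it. FITC and Texas Red filters suit this pair, but confirm that on our microscope.
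4. Record length, but rank fish by plate count, because plating begins at varying sizes.
5. Score any calcified sliver as a plate. Class each segment's neuromasts as absent, on the midline only, or off it, locating the midline from plate ridges or neighbouring neuromasts.
6. Tabulate plates against neuromast pattern. Expect neuromasts off the midline in most plated posterior segments and hardly any bare ones.

She can then collect at the plate count just before extra neuromasts emerge in her target segments. That stage is inferred across fish and implies nothing about cause.

The warning is unquantified, and results from other labs are mixed. To learn whether her spreadsheet is usable, she should compare weekly stained fish with stage-matched siblings receiving their first DASPEI, across all eight weeks.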